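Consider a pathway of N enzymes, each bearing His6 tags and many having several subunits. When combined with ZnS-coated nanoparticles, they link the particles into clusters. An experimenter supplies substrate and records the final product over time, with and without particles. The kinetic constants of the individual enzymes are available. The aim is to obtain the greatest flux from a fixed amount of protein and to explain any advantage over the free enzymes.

Begin with mass balance. Everything made by the first enzyme, at rate v0, is either product or intermediate. In well-mixed solution, Michaelis–Menten kinetics requires an intermediate concentration of v0·Km,j/(Vj − v0) to sustain downstream step j, where Km,j is its Michaelis constant and its maximum rate Vj must exceed v0. Summing these concentrations and dividing by v0 gives the lag, τ = Σ Km,j/(Vj − v0).

An intermediate captured locally never joins that backlog, so early output rises when consecutive enzymes lie close together. If binding were readily reversible, their positions would forget the mixing history. Since it is fast and tight, they probably preserve it, although this has not been confirmed structurally. The convenient premix thus forfeits flux relative to pathway order, while reverse order forfeits more.

It follows that particles and buffer should go in first. Introduce enzyme 1, mix gently, wait 10 minutes, and continue likewise through enzyme N.

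Early arrivals also occupy surface that later ones need. Hence, build a parallel sample by adding 1/N of the particles before each enzyme, spacing additions by 10 minutes. This brings a further improvement on quantum dots and remains unproven on nanoplatelets.

Results are not consistent between laboratories, so verify the ranking. Include premixed and particle-free samples, equalize enzyme concentrations and final incubation, and start triplicates with substrate and cofactors. Avoid shaking, which weakens the effect, and adopt the fastest assembly.

Next, raise the particle concentration at fixed enzyme to enlarge the clusters. Nanoplatelets may peak around 1 nM, possibly through precipitation. Set enzyme ratios from a simulation using particle-bound kinetic constants, since binding accelerates some enzymes.

Channeling makes three testable predictions. The linear phase should extrapolate to a time intercept below τ, a free competing enzyme should divert less intermediate, and enzymes loaded separately and pooled just before assay should be slower.

The gain is mainly expected at early times and low nanomolar enzyme. It can vanish at a weakly driven step whose substrate stays far below Km. Break the pathway there, purify the intermediate, and deliver it concentrated to a second cluster preparation.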